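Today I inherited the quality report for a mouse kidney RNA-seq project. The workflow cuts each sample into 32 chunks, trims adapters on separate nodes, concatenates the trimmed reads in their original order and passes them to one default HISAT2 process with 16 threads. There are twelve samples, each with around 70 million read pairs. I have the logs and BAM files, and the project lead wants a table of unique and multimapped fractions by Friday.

A hurried report might warn that the 32 chunks inflated the unique fraction, and that warning would be wrong. I need to look at where the reads come back together.

The inflation arises when independent HISAT2 processes each align a portion of a sample. Each builds its own collection of splice sites, apparently overlooks placements that other junctions would have revealed, and reports some multimapped reads as unique.

Here the chunks exist only during trimming. They are rejoined before alignment, so one process sees the entire sample, and its 16 threads share the junctions it learns. This is already an unsplit alignment, and an extra control run would just repeat it.

I will prepare the table in the ordinary way. First I will confirm that the pairs surviving trimming add up to HISAT2's input count. Then I will divide the pairs aligned concordantly exactly once, and those aligned concordantly more than once, by that count. I will label the columns accordingly, look for outlying samples and send the figures as they stand.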